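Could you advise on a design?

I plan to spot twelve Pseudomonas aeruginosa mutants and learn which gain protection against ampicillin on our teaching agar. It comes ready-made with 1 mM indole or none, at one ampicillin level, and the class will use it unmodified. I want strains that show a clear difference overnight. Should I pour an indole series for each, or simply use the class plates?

Use of one condition for many variants often hides ability. A shortened receptor, for example, looks poorly rescued by a peptide when assayed on the intact receptor's schedule. Similarly, a mutant unprotected at 1 mM indole may be protected at another dose, so its gene can wrongly seem required.

That misleads only if you draw conclusions beyond the dose tested. Your students will have 1 mM, so a strain protected only at 0.25 mM is no use to them. Spot serial dilutions on the class plates, enclose the two kinds separately, and read them when the class would. Pick the strains with the clearest reproducible protection.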